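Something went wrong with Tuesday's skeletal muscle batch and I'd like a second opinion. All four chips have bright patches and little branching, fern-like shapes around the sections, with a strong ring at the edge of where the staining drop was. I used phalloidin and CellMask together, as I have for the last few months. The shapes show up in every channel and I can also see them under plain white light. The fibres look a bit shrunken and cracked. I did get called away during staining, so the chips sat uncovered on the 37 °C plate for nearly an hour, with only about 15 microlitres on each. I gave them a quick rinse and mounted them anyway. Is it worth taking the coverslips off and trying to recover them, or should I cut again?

I'd cut again. The drops almost certainly dried out: the ferns are buffer salt crystals, the ring is dye deposited at the drop's edge, and the fibres shrank and cracked as they dried. Washing can remove the salt, but it won't undo that damage, so fibre dimensions and fine actin structure would be unreliable.

If the tissue is irreplaceable, soak one chip in PBS until the coverslip slides off, give it three 10 minute washes with a brief distilled water rinse, and remount. Treat the result as an overview only.

For the repeat, make a few handling changes:

- Stain in a lidded, dark box with wet tissue, at room temperature for 20 to 30 minutes. If you need 37 °C, warm the whole box.
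- Use 50 to 100 microlitres, held in place by a silicone frame if necessary.
- Wash three times for 5 minutes, keeping the section wet throughout.
- If you're called away, move the chips into PBS and cover them. Fixed sections will happily wait for hours.

Your stains didn't cause this, but phalloidin with CellMask can leave bright actin-channel dots even on a chip kept wet. If your earlier images show those on bare waveguide, put the two stains on adjacent sections on separate chips.

The chips themselves should be reusable. Soak them in warm water today to dissolve the salt before your normal cleaning, and don't wipe them dry first, since crystals can scratch the waveguides.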